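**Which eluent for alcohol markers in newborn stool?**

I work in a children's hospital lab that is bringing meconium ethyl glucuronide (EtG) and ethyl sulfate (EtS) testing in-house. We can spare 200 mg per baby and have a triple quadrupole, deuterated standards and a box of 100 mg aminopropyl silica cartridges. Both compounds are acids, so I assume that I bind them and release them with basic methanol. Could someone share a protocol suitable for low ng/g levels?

**Best answer:** Meconium contains interferences that stick to aminopropyl silica along with your analytes, and the solvent determines what comes off together. Ammonia in methanol releases the lot, although you would never notice with neat standards. **Ammonia in acetonitrile releases EtS and leaves EtG and the interferences behind.** After that, 1% formic acid in methanol washes out the interferences, and 3% recovers EtG. Jumping straight to 5% acid loses that separation.

Here is the whole protocol, using solutions freshly mixed by volume.

1. Add your internal standards to the 200 mg, homogenize in 0.5 mL methanol, add 1 mL acetonitrile and spin. If you halve the acetonitrile, expect to lose about half your analyte.
2. Prepare the bed with 1 mL methanol, then 1 mL of 1% formic acid in water.
3. Apply the supernatant, rinse with 1 mL methanol and pull vacuum for 3 minutes.
4. Elute with 1 mL of ammonium hydroxide (25% stock)/**acetonitrile**, 5:95. Save this as EtS.
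5. Run through 1 mL of **1%** methanolic formic acid, then 1 mL methanol. Throw both away and dry for 3 minutes.
6. Elute into a new vial with 1 mL of **3%** methanolic formic acid. Save this as EtG.
7. Blow each vial down with nitrogen at 50 °C. Don't pool them first, or ammonium formate will cut your response.
8. Take up both residues in a single 100 µL of 0.1% aqueous formic acid.

Don't move the acid ahead of the ammonia, because the 1% wash is only known to work in this order. Low ng/g quantification is realistic, but the recipe hasn't been validated across brands. Put spiked meconium through yours and inject every fraction. If step 5 contains EtG, use less acid or less volume. Make your calibrators in blank meconium too, as matrix effects can still exceed 20% either way.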